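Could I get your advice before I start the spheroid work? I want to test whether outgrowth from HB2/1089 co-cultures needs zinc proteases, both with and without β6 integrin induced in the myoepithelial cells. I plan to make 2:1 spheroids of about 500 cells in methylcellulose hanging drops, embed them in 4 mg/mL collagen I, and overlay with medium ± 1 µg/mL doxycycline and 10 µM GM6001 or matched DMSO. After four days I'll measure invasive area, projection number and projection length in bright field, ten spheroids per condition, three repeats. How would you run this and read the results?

Your comparisons depend on what else each drug changes. GM6001 could shrink outgrowth by impairing growth, and matched DMSO would not cancel that. However, 10 µM is generally well tolerated for several days, and mimicking a strong invasion block would take substantial cell loss or arrest. That is unlikely, and compact, healthy cores with fewer projections would argue against it.

Doxycycline also differs between your induced and uninduced wells, and it can inhibit metalloproteinases. But 1 µg/mL is about 2 µM, well below the tens of micromolar or more usually needed, so it should not mask the effect. It is also matched within each GM6001 comparison.

I would run the four conditions as planned, using one collagen batch, refreshing both drugs on day two and confirming β6 induction. Image just after embedding, measure invasive area outside the core, and add an endpoint live/dead stain. Compare GM6001 with DMSO within each induction state, then compare the doxycycline increment with and without inhibitor.

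I expect fewer, shorter projections with GM6001. Loss of the increment would mean that β6-associated outgrowth needs metalloproteinase activity, while suppression in both states would show that basal outgrowth does too. GM6001 inhibits MMPs and ADAMs, so it will not identify the enzyme.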